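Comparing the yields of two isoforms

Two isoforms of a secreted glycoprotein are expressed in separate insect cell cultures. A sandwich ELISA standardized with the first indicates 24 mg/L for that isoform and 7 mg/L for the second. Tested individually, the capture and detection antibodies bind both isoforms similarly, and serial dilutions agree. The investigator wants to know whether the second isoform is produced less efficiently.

Each isoform must first be calibrated against itself. Despite matching affinities, sandwich responses can differ about fourfold, possibly because capture alters the detection epitope. Dilution cannot expose a constant bias, and its size cannot be predicted.

Purify both isoforms from these cultures, quantify them by A280, and run both series in sample matrix on one plate. Calculate r = apparent concentration against the shared standard / known concentration. Read samples from their matching curves, dividing earlier results by r only if it is constant across dilutions. Investigate expression only if the difference persists.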